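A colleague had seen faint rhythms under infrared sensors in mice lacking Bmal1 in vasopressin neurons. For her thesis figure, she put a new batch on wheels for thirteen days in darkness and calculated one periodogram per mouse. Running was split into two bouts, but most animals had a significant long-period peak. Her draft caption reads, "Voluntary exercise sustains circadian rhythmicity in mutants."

The recording ended too soon to support that caption. Such mice usually retain weak home-cage rhythms, yet most lose rhythmic running after roughly 10–20 days of darkness. Early cycles alone can produce her peaks. She should record for four weeks, score the first and last ten days separately, and give the fraction rhythmic in each, alongside controls and simultaneous motion data. She should expect few mutants to pass late on wheels. Reports from other laboratories are mixed and wheels are not proven responsible, so she must check this in her colony.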